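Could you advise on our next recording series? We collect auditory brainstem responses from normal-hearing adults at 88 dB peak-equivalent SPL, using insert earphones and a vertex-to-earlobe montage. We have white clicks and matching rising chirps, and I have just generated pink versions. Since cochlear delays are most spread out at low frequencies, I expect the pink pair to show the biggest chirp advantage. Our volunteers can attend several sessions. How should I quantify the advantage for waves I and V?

Expect the white pair to show the larger advantage, even for wave V. Your reasoning treats the chirp as only shifting responses in time. At your level, low frequencies also excite the base. A chirp delivers them ahead of the high frequencies, which probably explains why basal responses shrink. Pink weighting can raise that loss from a few percent to about a third, while the percentage apical gain stays similar. Wave I may gain nothing.

Match each pair in magnitude spectrum and energy. Most importantly, record both chirps and clicks in quiet and in spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. Shifted click data cannot expose the loss.

Subtract successive responses to isolate bands, and align click and chirp within each. Integrate absolute amplitude over roughly 2–5 ms for wave I and 5–9 ms for wave V, adjusted to your latencies. Calculate 100 × (chirp − click)/click, bootstrapping over volunteers. Pure synchronization predicts no negative bands.

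The evidence is limited, so check that your band pattern explains your broadband gains.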